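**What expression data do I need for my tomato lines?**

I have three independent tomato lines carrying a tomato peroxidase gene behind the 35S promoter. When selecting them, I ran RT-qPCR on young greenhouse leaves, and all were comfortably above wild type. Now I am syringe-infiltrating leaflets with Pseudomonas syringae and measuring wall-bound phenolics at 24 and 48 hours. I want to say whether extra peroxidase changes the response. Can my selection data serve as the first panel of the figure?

**Best answer**

That panel shows that you picked expressing lines. Your claim, however, needs extra peroxidase in infected leaflets at 24 and 48 hours, and healthy leaves can overstate or understate that.

Although 35S is called constitutive, its output may drop, stay level or climb within about a day of Pseudomonas infiltration. Wild type may also induce its own peroxidase gene, enough to wipe out a severalfold transcript advantage. Here is what I would do.

1. Set up untreated, mock-infiltrated and infected plants for wild type and at least two lines. Give every harvest its own mocks.
2. Collect the infiltrated leaflets at 24 and 48 hours, splitting each sample between phenolics and expression assays. This step matters most. Add a harvest at 14 to 20 hours, without assuming that earlier times are unaffected. Assay distant leaves separately if you discuss them.
3. Measure transcript and protein, because synthesis and turnover can both change. Use primers and an antibody that detect native and transgenic products. Normalise to references shown to be stable during infection, never to another 35S product.
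4. For each line and time, calculate **retention = infected transgenic level / mock transgenic level**.
5. Then calculate **overexpression = infected transgenic level / infected wild-type level**. Put this ratio in your figure, since it can approach 1 even when retention is good.
6. If you also stain a GUS fusion, score midvein, secondary veins and mesophyll from 0 to 4, comparing treatments within each tissue. Confirm by fluorometry or immunoblot, as saturated stain hides losses.

Claim overexpression only where and when you verified it. If the excess protein disappears, unchanged phenolics cannot show that extra peroxidase has no effect.

Evidence for a decline is thin, and labs disagree for unknown reasons, even with the same host and strain. Your lines may be perfectly steady, but you will have to measure them to know.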